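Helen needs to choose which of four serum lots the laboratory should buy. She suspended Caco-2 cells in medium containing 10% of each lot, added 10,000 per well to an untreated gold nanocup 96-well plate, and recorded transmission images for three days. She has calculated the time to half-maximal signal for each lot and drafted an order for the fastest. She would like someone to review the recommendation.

Ordering now could mean buying the serum that best sticks cells to gold while believing it best supports growth. Only cell material next to the sensor registers, so poor adhesion and sparse seeding can distort those half-times.

Helen should rerun with a polyethyleneimine (PEI) film to promote spreading, and with 20,000 cells per well. She should incubate all wells, blanks too, with 50 µL of sterile 100 µg/mL PEI for two hours at 37°C, then wash away the toxic excess twice with sterile water. Each lot needs its own cell-free baseline in warm medium before cells are added in 100 µL of that medium.

She should image every 15 minutes for 72 hours, subtract mean cell-free background in the channel most sensitive to sucrose, and rank lots by covered area over time. Crystal violet should confirm the final coverage.

PEI has not helped in every laboratory and might hide attachment differences between lots. A few bare and collagen wells will let her check both the gain and the ranking before purchasing.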